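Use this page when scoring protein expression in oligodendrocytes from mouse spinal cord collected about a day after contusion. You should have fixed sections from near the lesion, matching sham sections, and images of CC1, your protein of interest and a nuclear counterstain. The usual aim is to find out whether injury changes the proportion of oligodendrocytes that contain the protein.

1. Score grey and white matter separately. Injured grey matter neurons can turn CC1-positive, even when shams and white matter stain normally.
2. Check CC1-positive cells for NeuN and neuronal shape. Evidence on the labelling is thin, and injury can weaken NeuN.
3. Always require nuclear SOX10 plus CC1 in grey matter, then recalculate positivity per mouse. Otherwise, a neuronal protein can look induced in oligodendrocytes.
4. Without that confirmation, report grey matter cells as unidentified and possibly neurons, because CC1 alone supports oligodendrocyte claims only in white matter here.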